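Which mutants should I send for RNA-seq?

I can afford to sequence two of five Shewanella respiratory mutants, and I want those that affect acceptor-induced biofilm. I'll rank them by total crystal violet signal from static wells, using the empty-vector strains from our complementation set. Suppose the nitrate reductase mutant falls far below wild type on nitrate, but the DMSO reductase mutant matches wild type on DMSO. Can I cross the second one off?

Your negative result would come entirely from strains carrying an empty vector. In static Shewanella algae cultures, an empty plasmid raises baseline biofilm enough to hide a roughly twofold, reductase-dependent DMSO response. The larger nitrate response still shows in totals, so a clear nitrate result gives no assurance about the smaller one. Your ranking could send the sequencing budget to the wrong mutants.

Masking is untested for other strain and vector combinations, and the DMSO response varies among isolates, so let one more assay decide. Grow plasmid-free wild type and mutants beside the vector strains, each with and without acceptor. Stain in strip plates and photograph bottoms and air–liquid rings separately before dissolving the dye. Look for extra bottom stain with DMSO and heavy rings in carriers, but take your numbers from the absorbances.

If masking is at work, the DMSO mutant will separate from wild type in the plasmid-free wells. Keep it on the shortlist, and sequence the two mutants with the largest reproducible loss of response without plasmid.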